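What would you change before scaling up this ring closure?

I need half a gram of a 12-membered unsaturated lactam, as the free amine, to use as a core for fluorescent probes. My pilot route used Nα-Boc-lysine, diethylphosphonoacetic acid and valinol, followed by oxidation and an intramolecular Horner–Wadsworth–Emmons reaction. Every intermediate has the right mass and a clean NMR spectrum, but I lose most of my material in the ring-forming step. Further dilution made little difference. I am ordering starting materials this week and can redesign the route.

The most valuable change is a temporary 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen. Your chain has two secondary amides and probably spends little time folded. With ε-Dmb, closures of this kind usually give around four-fifths of the theoretical yield.

Be careful about which nitrogen you use. Alkylating valinol looks like an easy way to bend the chain at its middle, but it puts Dmb right beside the aldehyde, and you may get no ring at all. Hindrance probably overwhelms the conformational gain. N-methylation helps only slightly, so it will not tell you what Dmb would do.

Order Nα-Cbz-lysine as well, since the bulkier Boc is less favorable for closure. Then proceed as follows.

1. Warm the Cbz-lysine overnight at 40 °C in methanol with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN. Filter off the solid product.
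2. Acylate its secondary amine with 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane.
3. Attach valinol with PyAOP and DIPEA, leaving the hydroxyl free.
4. Treat with 1.2 equivalents of Dess–Martin periodinane in dichloromethane for 90 minutes. Wash with thiosulfate and bicarbonate.
5. Drip the crude aldehyde over two hours into THF containing 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine. Aim for a final concentration near 5 mM, and stir at room temperature overnight.
6. Release your amine with 9:1 TFA/thioanisole at 50 °C for four hours, which also removes Dmb. Aqueous TFA with triisopropylsilane leaves traces of an N-benzyl impurity that is difficult to separate.

Attach acid-sensitive dyes only after that last step. The case against the central position rests on little direct evidence, but the ε-route works for a range of alkyl side chains. Before scaling up, run a small batch, rule out dimer by mass spectrometry, and check for the E-alkene's coupling of about 15 Hz.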